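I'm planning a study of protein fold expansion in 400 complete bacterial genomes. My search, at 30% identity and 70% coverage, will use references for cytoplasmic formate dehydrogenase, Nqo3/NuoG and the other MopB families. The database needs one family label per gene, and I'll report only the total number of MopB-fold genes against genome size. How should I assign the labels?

You're sorting proteins that share an architecture, although some have lost their cofactor. Similarity scores barely register a missing metal ligand, so they separate such families poorly. In this superfamily, the complex I subunit NuoG can be labeled as formate dehydrogenase even when NuoG references are present, which inflates estimates of the enzyme's prevalence.

To do harm, though, that swap has to move a gene into or out of the quantity being reported. Yours is the sum across families. NuoG has the MopB fold and belongs in that sum, so it contributes one gene under either name. Some labels may well be wrong, but no point on your plot will move.

Use ordinary best-match assignment. Give each qualifying gene the family of its top-scoring reference, count it once, and plot the totals against genome size.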